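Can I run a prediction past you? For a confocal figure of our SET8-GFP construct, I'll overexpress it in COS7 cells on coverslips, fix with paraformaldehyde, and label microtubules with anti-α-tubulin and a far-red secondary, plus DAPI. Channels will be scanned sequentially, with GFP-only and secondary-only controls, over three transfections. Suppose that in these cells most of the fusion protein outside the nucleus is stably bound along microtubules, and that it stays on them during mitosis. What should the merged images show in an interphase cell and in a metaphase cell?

If the figure proved misleading despite clean controls, one explanation would be that overexpression, the tag or the monkey host had put SET8 where the native human protein does not sit. Neither control tests that. It would limit claims about endogenous SET8, but it cannot change this prediction, which concerns the fusion protein and takes its binding in these cells as given.

The other step those controls cannot see is fixation. Paraformaldehyde can misrepresent briefly bound proteins, and cold handling can depolymerise microtubules. To erase the pattern, however, most of the fusion would have to detach, or its microtubules disappear, before crosslinking. That is unlikely for a stably bound protein fixed warm, and damaged microtubules would be evident in the tubulin channel. Bleed-through is also an improbable source of overlap with GFP and far-red scanned sequentially.

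With tubulin displayed in magenta, an interphase cell should therefore show green filaments following the microtubule network from near the nucleus to the periphery, appearing white where intensities match, with little diffuse cytoplasmic signal. Any nuclear SET8-GFP will overlap DAPI separately and may be bright. At metaphase, GFP and tubulin should coincide along the bipolar spindle and towards its poles, on either side of the blue chromosome plate. The released nuclear pool may add some diffuse or chromosomal green, but the spindle should be clearly decorated. If tubulin is displayed in red, the overlap will be yellow.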